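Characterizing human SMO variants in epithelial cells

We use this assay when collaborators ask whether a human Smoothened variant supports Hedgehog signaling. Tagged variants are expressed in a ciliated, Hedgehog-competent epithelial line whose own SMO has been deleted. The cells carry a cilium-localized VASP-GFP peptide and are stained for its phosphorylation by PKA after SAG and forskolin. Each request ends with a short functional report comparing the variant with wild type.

Most people would begin by calling any variant with wild-type-like staining functional. That can pass an inactive receptor, because mouse W622A/R632A/R633A quiets this reporter while failing to activate transcription.

1. Write down separate expectations for staining and GLI1 mRNA, and measure both. Only the latter tests transcription.
2. Include knockout, wild type and the human counterpart of mouse A635S, located by alignment because numbering differs. This substitution aims to make a substrate of the pseudosubstrate, and in mouse SMO it blunts suppression without necessarily abolishing it.
3. Try the human triple-mutant counterpart when setting up. Support comes from mouse fibroblasts and is inconsistent among labs, so both mutants need checking here.
4. Equalize ciliary SMO and use an intermediate forskolin response, so that modest defects have a chance to show.
5. Divide background-subtracted phospho-VASP by background-subtracted GFP to allow for reporter loading, then compare independent cultures.
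6. Describe a dim, GLI1-negative variant as suppressing the ciliary reporter without inducing transcription. Avoid claiming normal PKA binding, which neither assay measures.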